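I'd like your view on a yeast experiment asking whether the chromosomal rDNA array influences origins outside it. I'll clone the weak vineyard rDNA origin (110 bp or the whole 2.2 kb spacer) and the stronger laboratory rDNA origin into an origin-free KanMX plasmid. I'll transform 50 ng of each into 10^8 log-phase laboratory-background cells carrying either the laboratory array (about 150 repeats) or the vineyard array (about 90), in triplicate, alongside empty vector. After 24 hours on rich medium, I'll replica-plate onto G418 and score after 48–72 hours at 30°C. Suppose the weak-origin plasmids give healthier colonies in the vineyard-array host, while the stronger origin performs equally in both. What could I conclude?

I'll start with the competition. If roughly a fifth of 150 laboratory repeats fire, that is about 30 origins, against perhaps ten or fewer from 90 weaker vineyard repeats. With a few hundred origins firing elsewhere and scarce initiation factors, that saving could help a marginal origin. Modest retention differences compound over roughly 20 generations of colony growth, while a strong origin may already be near its ceiling.

Could the insert instead draw the plasmid into the nucleolus and report only local control? That seems conceivable for the whole spacer, but the 110 bp fragment lacks the fork barrier and polymerase I promoter. Both fragments benefiting makes this unlikely to dominate.

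I also wonder about integration into the array. Fifty nanograms is roughly 10^10 plasmids, or 100 per cell before inefficient uptake, but uncut circles integrate rarely, especially with only 110 bp of homology. The laboratory host also offers more targets, which would favour the opposite result. Equal performance of the stronger origin argues against general differences in uptake or G418 tolerance.

I would conclude that the chromosomal array acts in trans on maintenance of weak-origin plasmids, most likely through their replication. That fits competition for limiting initiation factors, though it doesn't prove it or separate repeat number from origin sequence. Extending the claim to other origins would take a weak non-rDNA origin or direct measurement of chromosomal firing.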